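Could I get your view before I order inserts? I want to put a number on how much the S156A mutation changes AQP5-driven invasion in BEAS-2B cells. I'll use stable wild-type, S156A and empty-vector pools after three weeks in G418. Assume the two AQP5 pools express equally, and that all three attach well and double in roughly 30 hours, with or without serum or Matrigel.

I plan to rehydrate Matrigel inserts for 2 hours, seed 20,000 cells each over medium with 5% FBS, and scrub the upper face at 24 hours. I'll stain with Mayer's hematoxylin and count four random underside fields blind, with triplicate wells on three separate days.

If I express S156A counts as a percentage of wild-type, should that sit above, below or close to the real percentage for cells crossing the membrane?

Let's follow 20,000 cells through the insert and see whether anything treats the two pools differently.

First we have division. If AQP5 sped up growth, extra daughters underneath would look like extra invaders. With a 30-hour doubling time, a cell population crossing immediately grows about 1.7-fold by 24 hours, and one crossing halfway grows about 1.3-fold. That inflates absolute counts, but our pools divide at the same rate on both sides, so the factor largely cancels. Earlier arrival could give wild-type a little more time underneath, but even a four-hour average head start is worth only about 10%, turning a true 50% into roughly 46%.

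Next we ask whether anything fills up. A standard 24-well insert has about 0.3 cm² of membrane, with tens of thousands of pores and room for roughly 30,000 spread cells. If, as a rough guess, 1 to 10% cross, we have 200 to 2,000 arrivals, or about 7 to 70 per square millimetre. Most of the seeded cells would have to cross before crowding or depletion capped wild-type and pushed our percentage upwards. That is unlikely for BEAS-2B through Matrigel in a day.

Finally, the serum gradient fades as factors diffuse upwards. With a typical 0.75 mL below and 0.5 mL above, protein exchange through a small coated membrane should take many hours to days. Both pools see the same decline, so it may reduce the yield without much altering their ratio.

So we should expect the measured percentage to sit close to the real percentage for cells crossing, and you can order the inserts as planned. Report the empty-vector count alongside it. For the specifically AQP5-driven component, we subtract that baseline from both pools before taking the ratio.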